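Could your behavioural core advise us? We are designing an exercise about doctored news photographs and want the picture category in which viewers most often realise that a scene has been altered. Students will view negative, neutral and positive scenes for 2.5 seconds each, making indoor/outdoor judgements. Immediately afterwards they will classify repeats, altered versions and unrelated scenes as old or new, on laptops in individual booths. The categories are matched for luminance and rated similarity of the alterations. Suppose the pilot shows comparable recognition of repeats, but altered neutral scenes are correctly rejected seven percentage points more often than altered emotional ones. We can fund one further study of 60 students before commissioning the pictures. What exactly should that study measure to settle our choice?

Think about a student who sees an altered picture and presses "new". She may remember the original and notice the change, or she may not recognise the scene at all. Both count as correct rejections, but only the first is the realisation your exercise needs.

A second student might think, "That is the same crash, but the car has moved," and press "old" because the scene is familiar. He has noticed the doctoring and is scored as missing it. Your seven-point difference could therefore misrepresent awareness in either direction.

Does comparable recognition of repeats rescue the result? It makes wholesale forgetting of neutral scenes less likely. However, similar hit rates can conceal different response biases, and an exact repeat may be recognised when an altered version would not be. The neutral advantage could be real, but these buttons cannot establish it.

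The other obvious worries seem smaller. Luminance and rated similarity are matched, the booths limit distraction, and every category gets the same viewing time and orienting task. Immediate testing is reasonable if your exercise is also immediate. Simply repeating the pilot with more people would sharpen an ambiguous number.

So the response itself must change. Students need a way to say that they recognise a scene and believe it has been altered. Because emotional pictures might invite suspicion even when untouched, we must also allow for guessing.

I would have all 60 students see all three categories and classify each test picture as identical, altered or entirely new. Measure the proportion of altered pictures called "altered", minus the proportion of exact repeats called "altered", and commission the category scoring highest. As precautions, rotate each scene through the test conditions across students, and ask what changed after each "altered" response to confirm real detection. I am confident this measures what you need, but quite unsure that neutral scenes will still come out ahead.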